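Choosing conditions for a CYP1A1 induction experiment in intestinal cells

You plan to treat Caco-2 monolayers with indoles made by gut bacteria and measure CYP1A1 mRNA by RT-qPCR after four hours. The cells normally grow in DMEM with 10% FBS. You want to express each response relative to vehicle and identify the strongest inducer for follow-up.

Test your medium against calcium- and magnesium-free PBS or 100% adult human serum before comparing the indoles. Both fluids permit CYP1A1 mRNA induction in Caco-2 cells, although some responses are unclear.

Vehicle wells in medium may already be induced. In a HepG2 AhR luciferase line, serum-free DMEM yields around 200–300 times the PBS reading despite protection from light. Adding 10% FBS takes away between a third and nearly all of that, so an agonist's apparent strength shifts between runs. How large the background is for Caco-2 transcripts is uncertain.

1. Give parallel wells fresh medium or the alternative fluid.
2. In each, apply vehicle and a known agonist in triplicate for four hours.
3. Compare normalized vehicle expression and fold induction.
4. Repeat on another day.

Stay with medium if, on both days, its baseline is close to the alternative's and the agonist responds well. Failing that, adopt the fluid with the greater reproducible induction. Reporter rankings can flip between fluids, so take forward the indole whose mRNA lead holds in a second fluid.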